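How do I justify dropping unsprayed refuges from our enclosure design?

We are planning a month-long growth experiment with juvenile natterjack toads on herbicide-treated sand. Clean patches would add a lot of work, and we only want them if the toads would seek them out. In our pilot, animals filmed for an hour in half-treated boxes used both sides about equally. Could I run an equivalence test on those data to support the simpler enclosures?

Best answer: An equivalence test would only establish similar use during that hour. Toads may sit or wander initially and later settle mostly on clean sand, so your pilot cannot tell you whether they would seek refuges, and its confidence bounds cannot cap that preference. Before changing the enclosures, redo the pilot over roughly 24 hours, with infrared for the night. Length counts much more than scoring frequency, so a photograph every quarter hour suffices. Work out each toad's share of the day on treated sand, and base your decision on those values.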